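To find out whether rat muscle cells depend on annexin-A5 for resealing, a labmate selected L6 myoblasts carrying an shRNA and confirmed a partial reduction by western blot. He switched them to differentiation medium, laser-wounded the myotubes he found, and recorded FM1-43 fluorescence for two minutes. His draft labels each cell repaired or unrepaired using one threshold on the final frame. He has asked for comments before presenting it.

The threshold is the main weakness. With incomplete knockdown, as many as about half of the traces may show slow rises or high plateaus that support neither label. Some of those cells may die after recording stops, so a forced call hides uncertainty and can underestimate the damage.

He should run it again with cells he can find later. On gridded glass, he should photograph each field, note its code, and number the targets and several unwounded neighbors. An hour after wounding, a second photograph will show which are gone. He should compare missing targets as a share of all targets against a scrambled control, listing repaired, unrepaired and undetermined traces alongside.

His selected myoblasts may also fuse poorly for lack of annexin. Delivering the shRNA roughly eight hours into differentiation helps avoid that. Immunofluorescence will measure depletion in myotubes themselves, whereas his blot includes unfused cells.

Experience with detachment scoring varies among groups. He should trust it in L6 only if unwounded neighbors stay attached and a viability dye shows that dead cells are not lingering.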